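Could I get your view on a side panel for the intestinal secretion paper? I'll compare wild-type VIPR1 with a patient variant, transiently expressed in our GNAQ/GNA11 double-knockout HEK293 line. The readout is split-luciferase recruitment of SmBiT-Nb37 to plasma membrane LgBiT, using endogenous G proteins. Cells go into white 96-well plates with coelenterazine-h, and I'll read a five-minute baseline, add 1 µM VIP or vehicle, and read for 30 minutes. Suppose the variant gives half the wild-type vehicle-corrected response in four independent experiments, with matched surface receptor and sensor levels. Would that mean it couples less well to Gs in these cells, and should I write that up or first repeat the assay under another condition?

The first comparison is between ligand and receptor. VIP acts at VIPR1 at around nanomolar concentrations, so 1 µM is roughly a thousandfold excess, and 100 µl contains 100 pmol of peptide against at most a few hundred femtomoles of receptor. Depletion is negligible, and even a tenfold loss of affinity would barely alter occupancy. With surface levels matched, a halved signal is unlikely to reflect fewer occupied receptors.

Next come the intracellular pools. Transfected receptor may well outnumber endogenous Gs, and either Gs or the sensor could cap the response. Such a ceiling would tend to hide a defect rather than create one. Nb37 reports the open, nucleotide-free G protein, so the signal lies close to the coupling event, without the amplification of a cAMP assay. Its size also depends on how long that intermediate lasts, which means half the light need not equal half the Gs turnover.

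Other G proteins could matter through competition or sensor cross-recognition. However, Gq and G11 are absent, and any Gi coupling should be minor for this strongly Gs-preferring receptor without added G protein subunits. Neither a Gs knockout nor a toxin treatment is likely to change the interpretation.

The remaining comparison concerns timing. Coelenterazine-h decays appreciably over 35 minutes, but matched sensor levels and parallel vehicle wells largely cancel this. Gs engagement begins within seconds, whereas internalisation takes minutes, so a trafficking difference would mainly separate the curves late. Strong constitutive activity could shrink the response by raising the baseline. Both would be visible in the traces already planned, and neither is suggested by the stated facts.

Write it up without another condition. A twofold difference across four matched experiments supports, with good confidence, weaker VIP-stimulated Gs coupling in these cells. Describe the measurement as reduced Nb37 recruitment at saturating VIP, and show the full time courses, including baselines.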